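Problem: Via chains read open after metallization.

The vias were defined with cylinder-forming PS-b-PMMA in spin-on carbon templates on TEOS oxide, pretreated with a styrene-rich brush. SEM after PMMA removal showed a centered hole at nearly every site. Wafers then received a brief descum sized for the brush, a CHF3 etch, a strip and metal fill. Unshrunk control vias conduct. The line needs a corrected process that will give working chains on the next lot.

Take a TEM cross section after PMMA removal, before any plasma, and measure the polymer under the holes. There may be tens of nanometers, around ten times what a brush descum allows for, even when SEM looks perfect.

The likely cause is that the brush made the carbon PS-wetting but left the oxide PMMA-wetting. Such a floor collects its own layer of PMMA blocks instead of anchoring the cylinder. Their PS partners form a plug above it, which survives acetic acid and blocks the oxide etch.

Confirm the cause and correct the process as follows.

1. Prepare blanket carbon and oxide coupons, each with and without brush. Coat them with lamellar PS-b-PMMA at 1.25 times its period, anneal, and inspect optically.

2. With PS at the free surface, read islands as PS-wetting and holes as PMMA-wetting. Hot anneals make that surface nearly neutral, so compare against bare oxide, which is PMMA-wetting. PS-wetting carbon paired with PMMA-wetting oxide predicts a thick plug.

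3. Replace the descum with a directional oxygen etch ahead of the CHF3 step. Divide the measured residue by the etch rate inside the holes, then add overetch.

4. Check that enough mask will remain for the oxide etch, since oxygen also consumes PS and carbon. If the margin is poor, try making the floor neutral or PS-wetting. Only simulation supports that remedy, so verify it with another section.

5. Etch the oxide, strip the mask, and confirm hole opening and diameter before committing the lot to metal. A properly cleared plug need not cost you the shrink.

Experience with this behavior is limited to one brush process in underfilled templates and does not cover PMMA-wetting walls. Measure again whenever geometry, fill or grafting changes.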